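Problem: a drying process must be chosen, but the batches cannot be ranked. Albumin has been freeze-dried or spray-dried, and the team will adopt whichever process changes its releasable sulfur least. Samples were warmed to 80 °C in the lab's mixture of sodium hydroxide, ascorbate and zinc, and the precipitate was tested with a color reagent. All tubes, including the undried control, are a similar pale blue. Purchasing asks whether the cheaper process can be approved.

Repeat the release without ascorbate before approving either process. In hot NaOH it sharply reduces the sulfide obtained from albumin, so real differences may be buried near the blank. Alkali is sufficient, and no substitute reductant is needed. Multiplying the old readings by a correction factor would only magnify their noise.

For the repeat, combine 0.5 mg protein in 50 µL with 0.4 M trisodium phosphate (100 µL), 0.5 M SDS (50 µL) and 10% zinc acetate (15 µL). The phosphate gives tighter replicates than hydroxide. With the zinc already inside, shake the closed tubes at 95 °C for 45 minutes. If your block only reaches 80 °C, begin with an hour and find the plateau with a time course. Wash the pellets and develop them alongside blanks and sulfide standards.

Undried albumin should come out at roughly 270 µmol/g. Once it does, compare each process's departure from that control with the spread between batches. The ranking concerns alkali-labile sulfur only, and it cannot identify which sulfur bonds changed.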